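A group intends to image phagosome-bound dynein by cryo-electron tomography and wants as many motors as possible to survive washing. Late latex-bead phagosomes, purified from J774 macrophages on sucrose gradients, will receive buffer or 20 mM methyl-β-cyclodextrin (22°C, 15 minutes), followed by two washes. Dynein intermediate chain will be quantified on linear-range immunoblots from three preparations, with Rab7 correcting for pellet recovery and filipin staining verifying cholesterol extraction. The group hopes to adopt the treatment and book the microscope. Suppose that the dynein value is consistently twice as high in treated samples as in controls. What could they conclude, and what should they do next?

The reported value is the dynein band divided by the Rab7 band. The group wants it to mean motors retained per phagosome, which requires the amount of Rab7 on each phagosome to be unaffected by treatment. A doubled ratio could come from twice the dynein, half the Rab7, or losses of both in which Rab7 falls further.

Linear-range blots rule out saturation, and agreement across three preparations makes chance less likely, although a systematic loss of Rab7 would repeat just as well. Filipin confirms that cholesterol was removed but says nothing about which proteins left with it. Unequal pellet recovery is a real concern, and Rab7 corrects for it only if Rab7 stays put.

That has not been shown. Rab7 is held on the membrane by lipid anchors, and 20 mM cyclodextrin substantially alters that membrane and could release Rab7 or strip away patches containing it. Rab7 also helps recruit dynein, so it is part of the system being perturbed. Moreover, purified phagosomes have no cytosolic supply of new motors. A true doubling would mean that controls lose at least half their dynein during incubation and washing, and that cholesterol extraction prevents this. That is possible, but cholesterol-rich domains are thought to support dynein clustering, which makes it the less obvious direction. Results vary between labs, however, on how extraction affects both clustering and Rab7 retention. For now, they could conclude only that treatment raises dynein relative to Rab7.

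Before booking, they should measure both proteins per bead, since cyclodextrin cannot extract the latex and each phagosome typically contains one bead. They can count beads in the washed samples by flow cytometry or turbidity and blot equal numbers, using leftover material if it is suitable. If dynein per bead is clearly higher after treatment, they should adopt it and book the microscope, describing the images as motors on cholesterol-depleted membranes. If dynein per bead is unchanged or lower while Rab7 has fallen, the gain came from the denominator, and they should drop the cyclodextrin and image buffer-washed phagosomes.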